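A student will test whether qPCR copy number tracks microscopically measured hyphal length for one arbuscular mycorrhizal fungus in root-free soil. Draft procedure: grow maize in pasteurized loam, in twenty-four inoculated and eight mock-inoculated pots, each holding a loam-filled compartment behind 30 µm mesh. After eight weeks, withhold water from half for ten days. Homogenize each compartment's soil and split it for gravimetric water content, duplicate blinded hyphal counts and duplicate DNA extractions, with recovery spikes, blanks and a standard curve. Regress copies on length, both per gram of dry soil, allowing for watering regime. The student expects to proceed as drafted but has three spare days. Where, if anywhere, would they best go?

The mesh excludes roots, so fungal DNA inside them should not inflate the copy numbers. Mock pots reveal the background of dead hyphae and residual DNA in pasteurized loam. Spikes and blanks cover recovery and contamination, and expressing both measurements per gram of dry soil stops water content from creating a false drought effect. Extra days on any of these would add little.

What else in that compartment contains the target sequence? Hyphae that cross the mesh can form spores on the far side, and by nine or ten weeks many arbuscular mycorrhizal fungi are doing so. Each spore can hold hundreds to thousands of nuclei while contributing essentially nothing to measured length. The DNA extraction samples both spores and hyphae, whereas the microscopy records only hyphae.

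Would that matter to the regression? If spore numbers were small, or proportional to length, the correlation could survive. But sporulation can vary widely among pots, and drying may alter it while hyphae stop growing or lose their contents. A poor fit could then be blamed on the assay when it was correctly counting nuclei in spores. A good fit could yield a conversion factor that holds only at this stage of sporulation.

Does allowing for watering regime solve it? That absorbs an average difference between treatments, but neither explains it nor removes variation among pots within a treatment. Duplicate extractions might expose patchiness without revealing its source. Empty hyphae are another possible cause of mismatch, though vital staining would require a new procedure on fresh material, while spores can be counted later from soil already being collected.

I would spend the three days on spore counts. Reserve a weighed portion of each homogenate, including the mocks, recover spores by wet sieving and sucrose centrifugation, and count them blind per gram of dry soil. If they are scarce or explain no additional variation, report the planned regression. If they explain a substantial share, keep spore density in the model and report that copy number cannot stand for hyphal length alone under these conditions.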